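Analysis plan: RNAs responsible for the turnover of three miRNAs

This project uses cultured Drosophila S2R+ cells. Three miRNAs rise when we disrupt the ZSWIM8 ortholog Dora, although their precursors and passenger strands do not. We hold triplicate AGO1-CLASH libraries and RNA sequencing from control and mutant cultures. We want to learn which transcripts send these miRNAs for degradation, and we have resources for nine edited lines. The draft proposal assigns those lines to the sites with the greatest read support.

A chimera forms when a miRNA is ligated to the RNA held with it in AGO. The number recovered therefore depends on expression, binding and ligation efficiency. In mammalian samples, this often leaves degradation triggers buried among ordinary targets. The remedy there is to filter on pairing architecture and conservation of both paired segments, then rank by the binding energy of the miRNA's 3′ region alone.

Our libraries come from cultured fly cells, in which triggers are often the most abundant chimeras. Fly triggers can also work with little 3′ pairing, so strict mammalian filters might remove them. We will keep the proposed ranking and proceed as follows.

1. We will remove PCR duplicates, group the chimeras for each miRNA into sites, and identify those with a seed match.
2. We will order sites by chimera count in the Dora mutant, where complexes bound to triggers escape destruction, and check that the replicates agree.
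3. Findings differ among laboratories, so we will look up established fly triggers expressed in these cells. They should lie near the top for their own miRNAs.
4. We will select the three leading sites per miRNA and confirm their expression in the line to be edited. Predicted pairing will be recorded without being used to exclude sites.
5. We will delete each endogenous site and sequence small RNAs from independent clones. Removing a trigger should raise the mature miRNA and leave its passenger unchanged.
6. We will compare each deletion with and without Dora. A true trigger's deletion should have no further effect once Dora is absent. If Dora loss still raises the miRNA in a deletion line, we will suspect a second trigger and combine deletions.

If no site validates, we will consider redundancy before moving down the ranking.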